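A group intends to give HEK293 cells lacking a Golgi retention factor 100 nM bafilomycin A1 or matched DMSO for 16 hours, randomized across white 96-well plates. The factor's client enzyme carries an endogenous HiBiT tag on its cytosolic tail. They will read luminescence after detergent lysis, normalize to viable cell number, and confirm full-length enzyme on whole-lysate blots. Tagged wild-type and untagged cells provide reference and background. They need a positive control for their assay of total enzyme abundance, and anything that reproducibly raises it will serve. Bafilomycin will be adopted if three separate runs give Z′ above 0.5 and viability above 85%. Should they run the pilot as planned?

Without its retention factor, a Golgi enzyme is likely to escape to lysosomes and be degraded. Bafilomycin blocks the acidification that this degradation needs, so sixteen hours of continued synthesis could plausibly build a substantially larger pool.

Does it matter that the rescued enzyme may sit in the wrong compartment, or that bafilomycin also disturbs Golgi pH? It would if the group were measuring restored retention. Their readout is total abundance, however, and any reproducible increase will serve, whatever its location or mechanism.

Could the tag be hidden? A cytosolic tail can end up inside the internal vesicles of an endosome, but detergent lysis should expose it to the detection reagent. Lysis also puts the reaction in a common buffer, so altered organelle pH should have little bearing on light output.

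Might the signal come from a tagged fragment? Golgi enzymes can be cleaved, leaving the tail on a membrane stub that still gives luminescence. The whole-lysate blots already address this by showing whether full-length enzyme rises. Untagged cells establish the background, and tagged wild-type cells put the size of any increase in context.

Toxicity is a real risk at 100 nM for sixteen hours, and heavy cell loss could distort normalization. Yet the viability threshold would reject the treatment in that event. Matched DMSO accounts for the solvent, while randomization keeps plate position from masquerading as a drug effect.

What remains is that the response may simply be too small, perhaps because the enzyme is made slowly or is mostly secreted. A Z′ above 0.5 requires the means to differ by more than six times the sum of the two standard deviations, which is demanding. But three separate runs answer exactly that question, and a preliminary experiment would cost similar effort while answering it less directly.

They should run the pilot as planned and adopt bafilomycin if it meets their stated criteria.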